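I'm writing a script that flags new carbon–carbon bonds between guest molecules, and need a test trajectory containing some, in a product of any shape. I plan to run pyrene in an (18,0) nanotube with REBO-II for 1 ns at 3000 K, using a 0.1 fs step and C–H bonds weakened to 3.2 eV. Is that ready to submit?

One might fear that hot hydrogen moves too fast to integrate, but your 0.1 fs step resolves its vibrations comfortably.

What catches my eye is the heavy push on one reaction step, since overdriving often trades the intended structure for another. That matters whenever success depends on which structure forms. Ribbons need hydrogen left on their edges, so growing them requires a narrow range near 3.8 eV, reached by raising the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹. At 3.2 eV, your carbon may well curl into cages.

But you need only new bonds between guests, and molecules merging into a cage supply those just as a ribbon would. Submit the run as written and test your script on it.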